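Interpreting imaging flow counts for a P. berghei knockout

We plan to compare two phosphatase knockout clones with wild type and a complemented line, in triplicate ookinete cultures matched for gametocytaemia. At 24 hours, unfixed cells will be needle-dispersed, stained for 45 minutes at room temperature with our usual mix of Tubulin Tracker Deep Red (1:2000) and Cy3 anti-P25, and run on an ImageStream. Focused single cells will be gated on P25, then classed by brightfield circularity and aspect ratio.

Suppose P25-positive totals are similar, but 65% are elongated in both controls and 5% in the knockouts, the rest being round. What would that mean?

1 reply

A drop from 65% to 5% is large, so the first question is whether handling could produce it. Tubulin Tracker Deep Red is taxane-based and can stabilise microtubules, which would matter if it were present while ookinetes were growing out. You add it at 24 hours, when their shape is established, and 45 minutes is very unlikely to turn finished ookinetes into spheres. Your classification also uses brightfield, so differences in dye uptake won't move cells between classes.

Needle dispersal and the singlet gate could undercount ookinetes, which clump, and a cell seen end-on can look round. But both controls get through the same procedure at 65%, and selectively losing most knockout ookinetes should lower the P25-positive total. Two clones agreeing, with rescue by complementation, also make an unrelated mutation improbable.

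What does limit the interpretation is which cells enter the gate. P25 appears on the surface after female activation, whether or not fertilisation follows. A round positive cell can therefore be an unfertilised macrogamete or a zygote that never elongated. A knockout whose males cannot exflagellate would give similar totals and mostly round cells, just as one that fertilises normally and then arrests would. Matching gametocytaemia doesn't separate these, because it says nothing about male function, and a phosphatase could plausibly act at either stage.

I would read your result, with high confidence, as showing that the phosphatase is needed for efficient production of elongated ookinetes, with female activation and P25 expression broadly intact. It would leave open whether the block comes before or after fertilisation, so calling it a morphogenesis defect risks naming the wrong stage.

The one addition I'd make is Hoechst in the staining mix, comparing round cells with haploid parasites and control ookinetes. DNA content near the ookinetes' tetraploid level would indicate arrest after fertilisation and meiotic replication, diploid content would suggest zygotes that failed to replicate, and mostly haploid content would point to a gamete or fertilisation defect.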